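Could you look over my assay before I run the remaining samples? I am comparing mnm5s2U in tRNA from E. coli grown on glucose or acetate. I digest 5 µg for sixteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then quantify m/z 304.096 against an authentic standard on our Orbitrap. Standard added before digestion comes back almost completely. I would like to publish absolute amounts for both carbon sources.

These enzymes can release part of the mnm5s2U as an unidentified product 154 Da heavier, which your trace at 304.096 will never show. Another part stays joined to the neighboring uridine. Long digestion brings that dinucleotide down to several percent or less, but apparently makes the heavier product along the way. Your spike is already free, so it can come back perfectly while the RNA-derived material is undercounted.

First, reopen your files and plot m/z 458.1, the expected protonated +154 product, alongside 304.096 and the dinucleotide at 610.121.

Second, look from injection to wash, since the three need not elute together. Allow ±0.2 around 458.1 even on an Orbitrap, because only the nominal shift is known. Narrow it once you have a measured mass.

Third, check each candidate's isotope pattern and look for fragments of the modified base. Run the enzymes without RNA to make sure the peak is absent there.

Fourth, calculate total = A(free)/R(free) + A(+154)/R(+154) + A(dinucleotide)/R(dinucleotide), where A is peak area and R is area per mole. Your standard supplies only R(free). If you set all three equal, call the result semiquantitative.

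Fifth, try shorter and longer incubations with less and more enzyme. The total should stay level while material moves between forms. Ideally, also test recovery from a known quantity of an mnm5s2U-containing oligonucleotide.

Finally, decide what you can publish. Negligible extra forms mean your current calibration stands. Substantial ones that you cannot calibrate leave you validating another digest, presenting free mnm5s2U as a minimum, or claiming only its presence.

Please do not adopt a blanket correction factor. The product is known only qualitatively, from negative-mode data in a single laboratory, so your own samples must tell you how much it matters.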